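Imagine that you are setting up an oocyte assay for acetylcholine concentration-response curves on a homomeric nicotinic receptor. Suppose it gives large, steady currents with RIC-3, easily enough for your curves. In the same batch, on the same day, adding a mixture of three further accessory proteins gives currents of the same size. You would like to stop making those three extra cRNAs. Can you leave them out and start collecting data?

The currents are already large with RIC-3 alone. An electrophysiologist would pick out that fact first, because it tells you that this receptor has everything it needs for your assay.

Think about when an unimpressive mixture does deserve a second look. You have a receptor that gives little or no current with RIC-3, and you are searching for something to rescue it. Brugia malayi ACR-16 is the example to remember. With RIC-3 it is silent. Add NRA-2 and you get a small, noisy response. Put NRA-2 into a pool of helpers and that response shrinks or disappears, for reasons nobody has established. If you tried only the pool, you could discard a protein that works. So for a receptor like that, you add each candidate to RIC-3 separately, run the pool alongside in the same batch, and keep the pool only if it does at least as well as the best single addition.

Now ask what those extra groups would buy you today. There is no rescue for your mixture to hide, since nothing needs rescuing. You haven't shown that each of the three proteins has no effect on its own, and you shouldn't write that in a paper. But your question was whether you can do without them, and the group with only RIC-3 answers that directly. The comparison was also a fair one, with the same oocytes recorded on the same day.

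So the procedure is the ordinary one. Prepare cRNA for the receptor and RIC-3. Inject the amounts that already work, and record after your usual incubation. Apply your acetylcholine series, normalize each oocyte's responses to its own maximum, and fit the curves. Leave the other three plasmids in the freezer and start collecting data.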